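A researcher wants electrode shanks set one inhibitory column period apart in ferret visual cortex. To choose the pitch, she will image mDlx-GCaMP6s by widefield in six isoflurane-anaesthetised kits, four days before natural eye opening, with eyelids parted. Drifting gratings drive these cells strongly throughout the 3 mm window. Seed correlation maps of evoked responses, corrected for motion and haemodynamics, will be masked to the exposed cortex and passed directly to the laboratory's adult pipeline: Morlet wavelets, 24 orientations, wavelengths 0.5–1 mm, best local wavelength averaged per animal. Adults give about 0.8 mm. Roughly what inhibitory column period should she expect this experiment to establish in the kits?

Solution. The tempting estimate is the adult 0.8 mm, perhaps reduced slightly for a smaller brain. Growth would only rescale an existing pattern, however, so the first question is whether these recordings will contain a period to measure.

The optics should be adequate, since a 3 mm window holds nearly four adult cycles and widefield imaging resolves that scale. Motion and blood signals are already corrected. Isoflurane and immature eyes might have left too little activity, but the strong responses dispose of that worry.

Response strength says nothing about spatial organisation, though. Adults have mature columns, whereas these kits have had no ordinary patterned vision. Their interneurons may pool input broadly and respond together, and strong activation throughout the window fits that possibility. Even if spontaneous activity is already patchy, gratings need not recruit inhibitory cells in patches. Seed correlations would then be high nearly everywhere, with smooth gradients and no repeating peaks.

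The adult pipeline would not reveal this, because it picks a best wavelength at every location however poor the fit. Residual noise supplies power at every scale tested, and masking a broadly positive map creates an edge to which the wavelets respond. In so small a window, much of the cortex lies within a wavelet's reach of that edge. Averaging winners confined to 0.5–1 mm can easily give 0.7–0.8 mm. All six kits could agree because they share the mask geometry and search range, and the answer would look reassuringly adult.

She should therefore expect this experiment, as designed, to establish no inhibitory column period, although it will probably print a value near the adult one. Nearly uniform evoked activity is a substantial risk rather than a certainty, but I am confident that this output alone cannot distinguish it from columns. Before fixing the shank pitch, she should check the unfiltered correlation maps for repeating side peaks, away from the mask edge, that reproduce across independent halves of the trials.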